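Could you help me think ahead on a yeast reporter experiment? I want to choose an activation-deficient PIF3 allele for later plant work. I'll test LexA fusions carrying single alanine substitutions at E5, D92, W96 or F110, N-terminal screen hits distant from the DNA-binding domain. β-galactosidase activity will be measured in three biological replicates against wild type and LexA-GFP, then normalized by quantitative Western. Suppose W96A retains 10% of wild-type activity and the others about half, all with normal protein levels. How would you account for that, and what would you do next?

LexA supplies DNA binding through its own independently folded domain, so reporter output reflects how well the attached PIF3 sequence recruits the transcription machinery. Acidic activation domains are typically disordered, with acidic residues keeping aromatic ones exposed for coactivator contact.

Could the substitutions simply misfold the protein? That would require a fold that depends on these residues, but PIF3's N-terminal region is predicted to be largely disordered and is separate from both its bHLH domain and LexA. Normal protein levels also argue against it, so I would read the losses as activation defects.

W96 is most likely a principal hydrophobic contact, with D92 and F110 contributing to the same activation region and E5 making a smaller or separate contribution. Partial effects are expected when several weak contacts add together.

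Take W96A forward. Confirm that it retains G-box and phytochrome binding, then compare it with wild-type PIF3 in a protoplast reporter assay. Follow with native-promoter complementation of a pif3 or pifq mutant at matched expression, scoring target transcripts and hypocotyl length.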